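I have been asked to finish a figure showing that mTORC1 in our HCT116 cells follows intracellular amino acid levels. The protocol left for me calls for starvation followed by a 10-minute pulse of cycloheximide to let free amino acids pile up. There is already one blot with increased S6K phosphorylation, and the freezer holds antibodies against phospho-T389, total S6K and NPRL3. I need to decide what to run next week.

Ten minutes sounds brief, but what stops being replenished in that time? NPRL2 does, and GATOR1 needs it to restrain mTORC1. Taking a 15-minute half-life, 2^(−10/15) leaves about 63%, so I could lose over a third. That rate comes from tagged, overexpressed protein, and the loss isn't proven to drive activation. Still, I can't assign this band solely to amino acids.

The figure doesn't require stalled ribosomes, so I'll feed the cells directly. They get 50 minutes without amino acids, then 10 minutes with a warm, neutral mixture at normal medium concentrations, glutamine included. I'll match glucose and dialyzed serum, and compare phospho-T389/total S6K with mock-fed starved wells.

If we keep the pulse, our NPRL3 antibody won't help, because that subunit stays stable. I'd need an NPRL2 antibody verified on depleted cells. I'd measure NPRL2, amino acids and phosphorylation at 0, 5, 10, 15 and 30 minutes, with vehicle controls. Unless both increases precede NPRL2 loss, my legend will say "response to translation inhibition."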